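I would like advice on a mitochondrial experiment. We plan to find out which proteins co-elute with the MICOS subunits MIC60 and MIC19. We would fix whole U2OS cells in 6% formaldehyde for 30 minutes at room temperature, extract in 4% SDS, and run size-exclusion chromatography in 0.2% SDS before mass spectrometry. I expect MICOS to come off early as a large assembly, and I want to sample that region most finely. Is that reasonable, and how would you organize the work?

Your expectation is right. This preparation does mislead people who study the 28S mitoribosomal subunit or Complex I, because all of the former's proteins and most of the latter's come off as monomers. Your target is MICOS, however, which stays together in U2OS cells under exactly the conditions you propose. You can follow the ordinary workflow.

1. Grow replicate cultures to similar density, and rinse them with PBS so that protein in the medium does not consume the fixative.

2. Fix the intact cells with 6% formaldehyde for 30 minutes at room temperature, working in a fume hood. Keep the timing the same for every dish, then quench and wash.

3. Lyse in 4% SDS and shear the DNA to reduce viscosity. Do not boil the lysate, because the crosslinks must hold throughout the separation.

4. Spin and filter the extract to protect the column. Keep it at room temperature, since SDS precipitates in the cold.

5. Equilibrate the column in 0.2% SDS, run your size standards, and inject equal amounts of protein from each replicate.

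6. Collect narrow fractions across the early region, as you suggest. Wider fractions will do for the remainder, and they will complete each protein's profile.

7. Heat the fractions at 95 °C for 30 minutes to reverse the crosslinks. Remove the SDS, digest the proteins and acquire the spectra in your usual way.

8. Plot MIC60, MIC19 and the other detected MICOS subunits across the fractions to define their common peak. Rank other proteins by how closely they follow it in every replicate, and treat close matches as candidate partners, since unrelated assemblies can have similar sizes.

There is no reason to change the crosslinker or develop a native extraction for this target. Go ahead with your conditions, and put your finest sampling in the early fractions.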